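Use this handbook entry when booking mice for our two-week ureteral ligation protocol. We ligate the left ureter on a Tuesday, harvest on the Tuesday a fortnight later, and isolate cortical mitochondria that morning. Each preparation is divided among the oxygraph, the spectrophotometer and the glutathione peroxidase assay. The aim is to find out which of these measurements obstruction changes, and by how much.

1. Book sham-operated mice for every harvest. Right-kidney mitochondria can also be substantially impaired by day 14, so matching sides may both be affected.
2. Process sham, right and left kidneys together at equal protein concentration, so that handling cannot mimic injury.
3. Report all three contrasts with confidence intervals, pairing within mice. Left minus sham estimates the effect, whereas left minus right loses whatever is shared.
4. Accept the right kidney as normal only when its interval against sham excludes a meaningful difference. Check each assay, because evidence is sparse and peroxidase may rise on that side alone.
5. Run pyruvate plus malate and succinate plus rotenone, since defects can depend on substrate.
6. Record raw absorbance at 520 nm and the calcium response, (initial − final)/initial, because normalization conceals baseline differences.
7. Include EGTA and cyclosporin A controls, since purity also alters scattering. Compare recovery, though it cannot certify health.
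8. If shams are missing, state that a null result cannot exclude bilateral change. Resolving it takes a new cohort with shams.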